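An enzymologist would naturally assume that adding a bulky fluorescent tag moves an enzyme well away from its untagged counterpart on a gel. But folded proteins migrate by charge and shape too. The enzyme SOD1 tagged with EGFP runs so near a mouse cell's own SOD1 that it gets credit for both.

People who measure DNA damage with fluorescent nucleotides meet something similar. Impurities in the dye can travel with the DNA, brightening a perfectly tidy band. In each case, two substances arrive at one address, and only the expected occupant is recorded.

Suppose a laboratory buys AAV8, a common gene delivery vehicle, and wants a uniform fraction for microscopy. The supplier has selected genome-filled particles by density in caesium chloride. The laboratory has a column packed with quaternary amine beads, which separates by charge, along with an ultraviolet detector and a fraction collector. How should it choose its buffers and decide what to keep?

The detector reports when material emerges, and related forms that emerge together make a single peak. Here the uncounted occupant would be a filled particle with a normally hidden, negatively charged protein segment, VP1u, on its outside. Such particles share the usual density, carry only slightly more of the chemical wear called deamidation, and may deliver genes less well. The laboratory could end up imaging a mixture while believing it pure.

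As with the tagged enzyme, the cure is to change the separation. On monoliths, columns made of one porous block, 10 mM magnesium chloride draws these AAV8 particles into a late peak. Without magnesium they largely merge with the rest, and the customary 2 mM is unverified. Beads may behave differently, so make small salt-gradient runs at pH 9.0 with 2, 5 and 10 mM. Check intact particles with a VP1u antibody, choose the condition that best separates the reactive ones, and promptly neutralize the main fraction.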